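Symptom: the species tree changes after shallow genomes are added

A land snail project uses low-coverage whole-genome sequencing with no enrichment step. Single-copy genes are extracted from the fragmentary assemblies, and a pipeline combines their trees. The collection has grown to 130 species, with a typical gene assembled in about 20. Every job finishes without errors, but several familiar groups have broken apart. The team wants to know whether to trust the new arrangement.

**Possible cause.** Shallow sequencing recovers genes largely by chance, here leaving about 85% of species out of each. Check whether the pipeline uses hybrid weighted ASTRAL. It is more accurate than unweighted ASTRAL-III at 20–60% random dropout, yet can be less accurate once dropout reaches about 80%.

**Diagnosis.** Count absent species per gene and chart them by family. A speckled chart calls for the fix below. Blocks of genes confined to clades favor support-weighted ASTRID, though its reliability beyond roughly half missing is unknown for that pattern.

**Fix.** Retrieve the gene trees from before supports were added, and run Asteroid and unweighted ASTER as well as ASTRAL-III. Asteroid generally does best. Avoid relying on ASTRAL-III alone, because it can degrade above 90% dropout. Supplying Asteroid's splits to its search mostly corrects that.

**Verification.** Treat groups that differ among the runs as unsettled. The dropout limits are only loosely established, so for a doubtful case, simulate alignments with your dropout, rebuild the trees and supports, and see which method best recovers the known species tree.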